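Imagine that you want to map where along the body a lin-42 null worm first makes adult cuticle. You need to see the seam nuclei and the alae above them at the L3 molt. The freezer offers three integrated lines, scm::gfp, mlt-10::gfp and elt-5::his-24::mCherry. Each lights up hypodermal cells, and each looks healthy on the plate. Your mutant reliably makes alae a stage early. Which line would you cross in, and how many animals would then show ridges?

Most of you chose scm::gfp, the standard seam marker, and assumed the mutant would behave as before. You would see sixteen lovely nuclei per side and hardly any early alae. That array nearly wipes out the phenotype you came to map. With mlt-10::gfp, you would lose it in most animals. With the elt-5 reporter, you should keep it, so start there.

Notice that knowing the tissue could not have told you this. Nor could those healthy stocks, because a wild-type worm has no precocious alae to suppress. We don't know the mechanism, and the evidence extends to just one null allele. So the habit to learn is to test your particular reporter in your particular mutant.

You raise marked and unmarked mutants together, uncrowded and fed from hatching. At the L3 molt, you examine about twenty of each by DIC and call the alae absent, partial or complete. You apply Fisher's exact test to both presence and completeness. If the marker shifts either one, you change markers before you map anything.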